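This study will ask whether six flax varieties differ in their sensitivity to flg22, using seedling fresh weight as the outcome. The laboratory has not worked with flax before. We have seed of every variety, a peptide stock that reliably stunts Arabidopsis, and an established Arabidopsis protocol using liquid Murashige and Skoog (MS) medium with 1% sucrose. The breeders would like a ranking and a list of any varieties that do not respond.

Most people would first run all six varieties through the existing protocol and accept any experiment in which Arabidopsis responded. That rule verifies only the peptide. Arabidopsis is inhibited despite 1% sucrose, whereas in poppy the same sugar level can make responsive cultivars appear insensitive. The evidence is narrow and may not extend to flax, so we will test sucrose dependence before ranking anything.

1. A pilot will cross 0% and 1% sucrose with mock and flg22 in each variety. MS strength will be identical and no medium will be replaced, leaving sugar as the only difference between media.
2. Seeds will germinate for two to five days on solid MS, which may contain sucrose. Seedlings will then enter 24-well plates with 500 µL per well of liquid MS with vitamins, pH 5.7, and either water or 5 µM flg22.
3. Plates will remain at 23–25 °C under 16-hour days for five to seven days. We will weigh at least eight seedlings per treatment and repeat the experiment independently.
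4. For each variety, medium, and experiment, percent inhibition will equal 100 × (1 − mean treated weight / mean mock weight). Mock weights will never be pooled across media.
5. The ranking will use the medium that gives healthy controls and reproducible inhibition, with sucrose-free medium as the provisional choice. We will not require an effect as large as that in Arabidopsis.
6. Varietal differences that vanish without sucrose will be reported as medium-dependent.
7. Any variety that remains uninhibited will be tested for a reactive oxygen burst, using luminol on leaf discs or Amplex Red on roots. A variety with a flg22-specific burst will not be listed as insensitive.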